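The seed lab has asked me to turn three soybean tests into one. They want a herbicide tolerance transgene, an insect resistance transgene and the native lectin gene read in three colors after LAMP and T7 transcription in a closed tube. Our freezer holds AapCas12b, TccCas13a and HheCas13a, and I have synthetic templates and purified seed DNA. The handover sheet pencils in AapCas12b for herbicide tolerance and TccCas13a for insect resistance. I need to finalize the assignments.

Everything hangs on whether a seed with only herbicide tolerance would read as having both traits. Target-bound AapCas12b can cut the mixed-base RNA that TccCas13a prefers, so I cannot count on DNA and RNA reporters keeping the colors apart. Water controls would look perfect because nothing switches Cas12b on. Experience with this pair is inconsistent, so I need my own answer.

I will begin with the herbicide template alone in the intended mix and watch the insect channel. Alongside it, I will try every activated enzyme with every reporter at working temperature, each beside a no-target partner. The Cas12b tubes get about 100 nM enzyme and guide, ample template and 1 µM reporter in amplification buffer. Without crosstalk, the penciled assignments can stay.

With crosstalk, insect resistance goes to HheCas13a, because its poly(U) reporter escapes AapCas12b. Herbicide tolerance gets a poly(T) reporter. HheCas13a may give nothing usable in one pot, so I must screen primers and guides and see a convincing signal first.

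TccCas13a then takes lectin, my internal control. The herbicide target will light that color too, which I can accept only if that transgene itself counts as proof of a valid extract. Three dark channels mean an invalid test. If TccCas13a leaks into the poly(U) channel, I will lower that reporter's concentration.

My starting conditions will be 56 °C for an hour, with each enzyme–guide complex at 80 nM, poly(T) at 4 µM, poly(U) at 1 µM and mixed-base reporter at 2 µM.

Then I need eight reactions: a blank, three singles, three pairs and the triple. I will subtract the blank and divide by each channel's highest corrected value. Abundant herbicide template must leave the insect channel at baseline. Any stray signal there that depends on activated Cas12b and remains without Cas13a means changing the reporter.

This layout has little validation behind it. I will repeat the screen if the buffer, temperature or Cas12 changes, and separately check crude seed lysates and traces of the insect trait in herbicide-tolerant lots.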